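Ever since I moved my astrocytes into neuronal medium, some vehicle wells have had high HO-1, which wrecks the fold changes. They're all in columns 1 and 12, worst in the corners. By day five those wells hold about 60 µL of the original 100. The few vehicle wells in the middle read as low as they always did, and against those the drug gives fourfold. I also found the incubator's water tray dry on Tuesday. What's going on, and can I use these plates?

This is almost certainly evaporation, made worse by the dry tray. Dropping from 100 to 60 µL concentrates the medium about 1.7-fold, enough to stress cells and induce HO-1. Your normal central controls argue against the neuronal medium itself.

You can use the interior wells, provided their volumes held up. Exclude the whole perimeter, treated and vehicle alike, recalculate against each plate's interior vehicles and record the exclusion. The fourfold induction is probably real, but with so few controls it needs a repeat. Any dose tested only at the edge needs rerunning too.

For the next run:

1. Refill the tray with sterile water and check it twice a week.
2. Fill the outer wells with 200 µL of sterile PBS and use only the inner 60.
3. Culture in 150 to 200 µL, changing half every two or three days while keeping drug concentration constant.
4. Scatter at least six vehicle wells among the treatments, and keep plates away from the door.

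Measure a few well volumes on day five. If losses still exceed about 10%, try moated plates or a humidified secondary container with a loose lid, and have the incubator's door seal checked.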